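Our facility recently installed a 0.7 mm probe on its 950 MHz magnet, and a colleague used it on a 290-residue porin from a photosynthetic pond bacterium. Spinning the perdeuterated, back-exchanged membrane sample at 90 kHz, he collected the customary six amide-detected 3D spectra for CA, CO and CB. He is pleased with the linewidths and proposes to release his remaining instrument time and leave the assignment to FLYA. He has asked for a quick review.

Each of these spectra reports carbons through an amide peak, whatever the probe. With 290 residues, coinciding amides and similar carbon shifts make links ambiguous, and automation may place only one residue in four. He should keep his booking for one more pair. Short sensitivity trials will show whether 4D (H)COCANH and (H)(CO)CACONH are feasible, with the nitrogen-linking 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH as the alternative. Either may bring him to about half, after which returns diminish. Support for these fractions is slim, so he should compare six-spectrum and eight-spectrum runs himself.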